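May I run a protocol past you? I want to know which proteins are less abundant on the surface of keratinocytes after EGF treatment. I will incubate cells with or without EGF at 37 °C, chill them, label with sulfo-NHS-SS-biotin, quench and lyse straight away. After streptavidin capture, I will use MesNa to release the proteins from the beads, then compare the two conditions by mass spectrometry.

Go ahead with your ordinary surface comparison. These reagents do cause trouble in a related design, where cells are labeled first, warmed and then stripped while intact. There, any surface biotin that survives MesNa is mistaken for internalized protein, particularly when little is taken up. The amount differs among labs, so anyone using that design should measure it in never-warmed, stripped cells, subtract it and, where it matters, mask it with free streptavidin.

In your experiment, labeling comes after the warm incubation, and MesNa only touches the beads. Surface biotin is the very thing you want to measure, and nothing depends on removing it from cells. Masking would block the label you need for capture.

The work can follow the familiar order:

1. Grow matched replicate cultures, and treat them with EGF or vehicle for your chosen interval.
2. Chill them promptly and wash with cold Mg/Ca-PBS. Hold them at 0–4 °C so that trafficking stays stopped.
3. Label both groups with the same fresh reagent, handling them gently, since damaged cells admit it. Carry an unlabeled culture along to reveal nonspecific binding to the beads.
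4. Quench the unreacted reagent as you normally do, and wash.
5. Lyse without reductant, which would otherwise cut the linker before capture.
6. Load equal amounts of lysate onto the beads, wash them and elute all samples in the same way.
7. Alkylate, digest and measure the eluates, then compare normalized protein abundances across replicates.

Describe a decrease as reduced surface abundance. Endocytosis, shedding and slower delivery could each produce one, and your question doesn't require telling them apart. Run the experiment as planned, with no streptavidin mask and no stripped-cell subtraction.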